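Protease treatment before a density gradient can make intact organelles band denser, even though digestion removes material. In isotonic 25/35/50% Percoll step gradients, untreated Acanthamoeba mitochondria collect at the 25%/35% interface, whether isolated with or without magnetic microbeads. After brief proteinase K treatment, the main band of bead-purified mitochondria sits one step lower, at 35%/50%, and both membranes look intact by electron microscopy. If you collect at the usual position, or higher because you expect digested mitochondria to be lighter, you will miss the main band.

Banding depends on mass per volume, and a small density change can move a band a whole step. A possible reason for this shift is that digestion releases attached, buoyant membranes from other organelles. Alternatively, warming, handling or proteolysis may make the mitochondria themselves denser. The following procedure is workable either way.

1. Include a dense bottom layer to catch the shifted band. From the bottom, layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, all at a final sucrose concentration of 0.28 M.
2. Wash away protease inhibitors and digest with proteinase K for 10 minutes at about 20 °C. The dose needed for the shift isn't established. Chill, add the inhibitor PMSF to 0.5 mM, and dilute with two volumes of cold isotonic buffer containing inhibitors and 1 mg/mL bovine serum albumin. Pellet at 12,000 g for 6 minutes and resuspend gently.
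3. Load the gradient and spin at about 42,000 g for 60 minutes at 4 °C in a swinging-bucket rotor.
4. Locate the main band before withdrawing anything, expecting it at 35%/50%, and collect about 2 mL. Do not discard it as damaged because it sits low, since position alone establishes neither integrity nor purity.

To check your own system, split one preparation into protease-treated and enzyme-free halves, with identical warming, buffers and spins. Run matched gradients and compare how a mitochondrial matrix marker divides between the two interfaces.

The shift is known for tagged, bead-purified mitochondria from Acanthamoeba castellanii Neff trophozoites. It isn't established for other organisms, organelles or proteases, or for bead-free preparations, where the absence of the beads' weight could matter. For untreated Acanthamoeba mitochondria kept cold, keep collecting at 25%/35%. After proteinase K treatment of bead-purified ones, expect a denser band and plan to collect at 35%/50%.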